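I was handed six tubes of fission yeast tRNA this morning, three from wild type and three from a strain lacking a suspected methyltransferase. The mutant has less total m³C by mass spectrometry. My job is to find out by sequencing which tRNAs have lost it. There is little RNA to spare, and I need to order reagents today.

I need a polymerase that gets past m³C and leaves a mistake behind. My instinct says HIV-1 RT because it is sloppy, or RT-1306 because it handles m¹A. But neither reason tells me anything dependable about methylated cytidine. ProtoScript II crosses this base and miscopies it heavily, however unpromising an M-MuLV derivative sounds, so that is what I will order.

I can keep the buffer it comes with and add dNTPs to 1 mM and DTT to 10 mM. I will give it an hour at 42 °C, then 16 hours at 35 °C, though I do not know that the overnight part helps.

Could an HIV enzyme win with better magnesium levels or different neighboring bases? That remains open. I can check on synthetic m³C RNA without spending yeast material, dividing mutated read-throughs by everything that reaches the site, stops included.

Then I will look for mismatches, mostly C-to-T, that AlkB removes from wild type and that shrink in the mutant. Without calibration, I can only claim relative loss.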